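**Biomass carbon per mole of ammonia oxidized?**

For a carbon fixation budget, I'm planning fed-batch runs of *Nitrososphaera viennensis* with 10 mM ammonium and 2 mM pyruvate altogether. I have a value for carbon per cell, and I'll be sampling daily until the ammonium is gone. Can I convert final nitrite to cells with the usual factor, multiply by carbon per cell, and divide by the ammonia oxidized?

**Best answer:** No, nitrite cancels out, so you would just recover the yield you assumed. In cultures fed this way, cell numbers plateau from about 6 mM nitrite while oxidation continues, leaving the whole-run cell yield roughly 40% below that assumption.

Measure cells using extracted DNA calibrated against 16S qPCR, at about 3.4 fg per cell. Then calculate yield as the increase in cells per litre, times carbon per cell, divided by moles of nitrite formed per litre. Report the growing phase and the whole run separately.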